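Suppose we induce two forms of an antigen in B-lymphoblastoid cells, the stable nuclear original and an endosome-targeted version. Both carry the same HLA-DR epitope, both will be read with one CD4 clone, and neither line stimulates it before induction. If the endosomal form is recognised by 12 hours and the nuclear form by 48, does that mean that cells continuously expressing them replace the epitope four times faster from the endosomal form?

Best answer: Leaky expression giving one line a head start is the usual objection, but your silent uninduced cells argue against it.

The weak point is treating time to first appearance as a rate of replacement. A route that depends on an accumulated pool starts late when that pool must be made from scratch, however well it runs afterwards.

The nuclear form bears this handicap, whereas the targeted form goes straight to the loading compartments. Your result would show earlier presentation after induction. It could exaggerate any advantage in continuously expressing cells, and it wouldn't justify the factor of four.

Measure replacement itself, once both lines have reached steady presentation. Acid stripping is available for class II as well as class I: these cells can survive a treatment that removes essentially all recognition of either. Give them 20 minutes on ice in 0.131 M citric acid plus 0.066 M Na2HPO4 at pH 3.1, then neutralise and wash. Validate loss of recognition and viability separately for each line. Reculture, fixing samples in 1% paraformaldehyde for 10 minutes so that recovery stops before the assay, and compare how soon each line approaches its own unstripped level.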